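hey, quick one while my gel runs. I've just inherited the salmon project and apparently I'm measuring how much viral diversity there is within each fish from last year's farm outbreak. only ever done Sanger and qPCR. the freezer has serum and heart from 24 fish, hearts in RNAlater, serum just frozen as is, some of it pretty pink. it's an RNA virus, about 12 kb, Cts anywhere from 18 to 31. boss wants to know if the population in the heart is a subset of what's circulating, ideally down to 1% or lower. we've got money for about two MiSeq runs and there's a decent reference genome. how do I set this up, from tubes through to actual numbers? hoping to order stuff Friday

I'd use tiled amplicons, with duplicate reverse transcriptions per sample. Calling 1% needs roughly 1,000 amplifiable copies per reaction, so high Ct samples may give only consensus.

- Order two PrimalScheme pools (400 bp amplicons), SuperScript IV, Q5, beads, library reagents, 96 unique dual indexes and two 2x300 kits.
- Extract hearts with RNeasy Fibrous Tissue and serum with QIAamp Viral RNA. Quantify by RT-qPCR, checking pink serum for inhibition at 1:10.
- Pilot two pairs, then sequence the best 20 or so at about 5,000x, including blanks and a clonal RNA control.
- Align with BWA, trim primers and call with iVar, keeping variants found in both replicates.
- Tabulate all twelve substitution types per sample. Pink serum might oxidize RNA, adding low-frequency G>U calls that make heart look like a subset. If only serum shows an excess, analyze both tissues with and without G>U.
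- Compare shared variants and nucleotide diversity within each fish. Call variants heart-only just where serum had enough copies, and remember hearts contain blood.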